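Counting natural killer cells usually involves excluding everything that bears CD3, a T cell protein. But killer cells grown with activated T cells pick up CD3 on contact. The instrument detects it faithfully, and genuine killer cells vanish from the count.

Another assay seats cells in microscopic cups that capture the antibody each secretes. During loading, antibody drifts through the shared liquid into other cups, whose occupants get credit for work they never did. In both assays, a molecule goes on testifying after leaving its source.

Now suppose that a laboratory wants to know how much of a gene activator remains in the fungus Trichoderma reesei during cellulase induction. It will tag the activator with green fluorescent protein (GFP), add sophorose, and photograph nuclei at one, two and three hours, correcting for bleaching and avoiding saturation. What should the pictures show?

Again the thing detected is separable from the thing counted, and there are hours for them to part. GFP corresponds to the borrowed CD3 or the wandering antibody, although it is orphaned by its partner's destruction and need not travel at all. The nuclei may well stay bright while the activator dwindles, suggesting a stability that it lacks.

GFP resists digestion and, in this fungus, seems to stay inside nuclei once freed, so even dark surroundings prove nothing. Any claim about the activator's amount needs a Western blot, which sorts proteins by size. Freeze a sample with every photograph, extract it cold with protease inhibitors, and probe equal loads for GFP. Measure the full-length fusion separately from free GFP, at about 27 kDa, and if the intact share drops, report abundance from the full-length band.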